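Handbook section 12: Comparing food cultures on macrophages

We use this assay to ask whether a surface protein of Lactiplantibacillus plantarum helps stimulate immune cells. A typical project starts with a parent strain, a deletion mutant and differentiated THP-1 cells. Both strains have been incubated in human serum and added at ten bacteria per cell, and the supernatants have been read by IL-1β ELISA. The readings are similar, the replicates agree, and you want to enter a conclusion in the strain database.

Entering "no contribution" now could dismiss an active protein. You matched the bacteria added, but macrophages may ingest more of the mutant, especially after serum coating (opsonization). If release is proportional to load, twice the uptake hides half the activity per bacterium, in every replicate. Lower uptake would instead exaggerate a defect.

1. Run both strains, opsonized and unopsonized, in one experiment, because serum can change uptake unequally and can itself suppress IL-1β. Plate the inocula and compare growth in the assay medium to confirm equal exposure.
2. Centrifuge briefly and allow about 30 minutes of uptake, so that all wells start together.
3. Apply antibiotics for about an hour. Confirm that they kill both strains, since external survivors would count as ingested.
4. Wash, lyse gently and count colony-forming units (CFU) to learn the dose received. Percent uptake is 100 × intracellular CFU / inoculum CFU.
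5. Keep parallel wells in antibiotics, then take IL-1β and CFU from the same wells, so each reading has its own load. Percent survival is 100 × later CFU / initial intracellular CFU.
6. Stain bacteria with one color before permeabilizing the macrophages and another afterward. Internal bacteria carry only the second. This catches those killed too quickly to plate.
7. Compare release with and without cytochalasin D for both strains under both serum conditions, verifying blocked uptake by plating or staining. Alternatively, titrate the inocula to matched intracellular loads. This step decides the interpretation, because external bacteria can also trigger IL-1β. Dividing cytokine by CFU cannot replace it, as that assumes a linear response.

Equal release with extra intracellular mutant suggests a masked contribution if the block lowers release or a deficit emerges at matched loads. If a verified block changes nothing, do not blame uptake. If uptake, survival and release all match, enter "no detectable contribution at comparable intracellular load," remembering that redundant stimuli may conceal activity.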